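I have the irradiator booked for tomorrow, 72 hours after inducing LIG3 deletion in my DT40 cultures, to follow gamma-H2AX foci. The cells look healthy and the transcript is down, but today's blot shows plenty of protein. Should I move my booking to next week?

Measure ligation today before moving anything. Activity typically collapses by days 2 to 3 despite the band, and apoptosis follows around day 4. Incubate 1 µg each of induced and control whole-cell extract separately with 50 ng of sticky-ended plasmid in ligation buffer (one hour, 25°C), deproteinize, and compare products on a gel. This mainly detects LIG3, although LIG1 and LIG4 still repair breaks in cells. If only the control joins and apoptosis stays low, keep your booking. Reports from other labs are mixed, so check both again tomorrow.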